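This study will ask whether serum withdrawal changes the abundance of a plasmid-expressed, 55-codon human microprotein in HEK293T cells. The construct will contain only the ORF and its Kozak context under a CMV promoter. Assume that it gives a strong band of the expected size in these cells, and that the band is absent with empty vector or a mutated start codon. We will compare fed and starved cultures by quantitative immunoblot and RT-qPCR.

The analysis will use the minimal construct unchanged. Redesign is warranted when a small-ORF plasmid makes transcript without detectable product, as bare SEP53BP1 does in HEK293T cells. That ORF is rescued by its full native leader with the upstream AUGs mutated. Here, the plasmid already supplies ample protein in the intended cells, and the band's dependence on the start codon ties it to our ORF. There is no expression failure to correct.

Each independent transfection will be split between fed and starved conditions. We will load lysates within the blot's linear range and normalize the microprotein signal to total protein in each lane. The primary outcome will be the log2 ratio of starved to fed signal within each transfection, summarized as a mean with a 95% confidence interval.

Transcript levels will be measured in DNase-treated RNA, with controls lacking reverse transcriptase, and reported alongside the protein ratios. Conclusions will refer to the plasmid-expressed product. We will proceed directly to the serum comparison with the existing design.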